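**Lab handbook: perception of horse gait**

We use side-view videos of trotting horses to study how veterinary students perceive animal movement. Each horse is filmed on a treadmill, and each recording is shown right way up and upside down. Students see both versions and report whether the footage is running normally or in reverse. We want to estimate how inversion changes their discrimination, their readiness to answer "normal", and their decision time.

Results from a fully shuffled session could misattribute bias and slowing to gait perception. Upright horses may simply invite "normal", and orientation changes may cost time.

1. Hold orientation constant between breaks, so it cannot cue individual answers.
2. Start half the students with inverted horses, to balance practice.
3. Randomize equal numbers of normal and reversed clips within blocks, to prevent anticipation.
4. Before interpreting bias or speed differences from older mixed sessions, compare randomly assigned mixed and blocked groups, because this precaution comes from faces and is untested with horses.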